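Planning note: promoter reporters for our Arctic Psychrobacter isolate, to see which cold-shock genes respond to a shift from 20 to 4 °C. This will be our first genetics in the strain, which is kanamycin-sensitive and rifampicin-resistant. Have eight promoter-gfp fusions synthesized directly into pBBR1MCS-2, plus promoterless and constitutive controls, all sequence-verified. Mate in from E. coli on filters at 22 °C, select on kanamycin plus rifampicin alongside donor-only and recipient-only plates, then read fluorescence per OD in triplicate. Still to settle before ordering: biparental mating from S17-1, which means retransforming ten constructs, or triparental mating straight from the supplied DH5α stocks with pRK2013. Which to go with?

Both mating routes use essentially the same RP4-type transfer machinery, and both can mobilize pBBR1MCS-2. Triparental mating may be somewhat less efficient, but only a few transconjugants per construct are needed. The helper also carries kanamycin resistance, yet its narrow-host-range replicon is unlikely to persist in Psychrobacter, and rifampicin removes the E. coli parents. Retransforming ten constructs into S17-1 therefore buys little.

The larger uncertainty is shared by both routes. Transfer only delivers the plasmid, which must then replicate and express its marker. Nothing has yet been introduced into this isolate, and a broad host range does not guarantee that pBBR1 will be maintained in a particular Arctic Psychrobacter; results with it in this genus differ between laboratories. Restriction could also prevent establishment. Kanamycin sensitivity shows that selection is possible, while sequence verification shows only that the constructs are correct. The parental plates would expose background growth, but could not rescue a mating that yielded nothing. Even the constitutive control shares the backbone, so all ten constructs could fail together after the synthesis had been paid for.

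The vector may well work, but finding out requires only the empty plasmid and roughly one to two weeks, whereas finding out after ordering could mean rebuilding the whole set. The useful test is the planned triparental mating at 22 °C with empty pBBR1MCS-2 and the same selection controls. Success means colonies of the isolate that regrow on kanamycin and yield intact plasmid, recoverable by transformation into E. coli. That distinguishes replication from spontaneous resistance or integration.

If such colonies appear, the ten constructs can be ordered unchanged. If none appear although the same donor and helper transfer the plasmid to an E. coli recipient, the next candidate should be a mobilizable shuttle vector with a Psychrobacter-derived replicon, put through the same mating before any inserts are committed to it.

Go with triparental mating, and hold the synthesis order until the empty backbone has been shown to replicate in the isolate.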